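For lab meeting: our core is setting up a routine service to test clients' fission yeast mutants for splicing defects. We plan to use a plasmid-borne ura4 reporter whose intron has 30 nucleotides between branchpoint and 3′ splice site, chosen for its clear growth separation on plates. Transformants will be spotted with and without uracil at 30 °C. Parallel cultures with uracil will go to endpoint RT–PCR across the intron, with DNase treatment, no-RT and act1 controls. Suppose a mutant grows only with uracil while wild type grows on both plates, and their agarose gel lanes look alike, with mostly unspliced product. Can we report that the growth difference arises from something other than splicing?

I want to know whether matching lanes would rule out a splicing difference large enough to affect growth. Contaminating plasmid would give the same band as unspliced RNA, but DNase and the no-RT control cover that. The act1 control guards against failed RNA preparation or reverse transcription. Growing the cultures with uracil also avoids selecting for cells that splice unusually well. So I can take the mostly unspliced product as real.

But why is it mostly unspliced in wild type? Comparing bands works well when the normal cell splices efficiently, so that a defect turns a strong spliced band into an obvious precursor band. Fission yeast introns usually have their branchpoint only about a dozen nucleotides from the 3′ splice site. Thirty is long for this organism, and probably makes the intron a poor substrate even with intact machinery. Wild type is evidently growing on a small minority of correctly spliced transcripts.

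That could be exactly why the plates separate so clearly. Growth needs only enough Ura4 enzyme, and a reporter sitting just above that threshold will reveal a modest loss. If, for illustration, splicing fell from 5% to 1%, functional message would drop fivefold while the precursor rose only from 95% to 99%. Growth could stop, yet both lanes would show one dominant band and a faint one, with the endpoint PCR plateau further blurring the difference. None of my controls establishes sensitivity in that range.

Lower plasmid copy number, reduced transcription or a separate defect in uracil synthesis could also explain the plates, but this gel cannot favour any of them over splicing.

I would not report a non-splicing cause, because the risk of clearing a true splicing mutant is substantial. Before launching the service, I would replace the endpoint readout with exon-junction RT–qPCR, normalized to total reporter RNA, and test an intronless ura4 version in parallel to see whether the growth defect requires the intron.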